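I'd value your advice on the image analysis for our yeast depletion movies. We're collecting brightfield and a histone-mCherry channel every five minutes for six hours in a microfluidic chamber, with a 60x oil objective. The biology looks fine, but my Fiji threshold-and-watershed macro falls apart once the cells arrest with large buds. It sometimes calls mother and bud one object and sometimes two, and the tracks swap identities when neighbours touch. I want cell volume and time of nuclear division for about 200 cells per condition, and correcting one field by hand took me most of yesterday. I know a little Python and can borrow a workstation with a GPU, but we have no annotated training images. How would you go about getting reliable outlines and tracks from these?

I'd replace the macro with Cell-ACDC, running the pretrained YeaZ brightfield model on the GPU. It needs no annotations and combines segmentation, tracking, correction and mother-bud pairing. Test one arrested field first. If outlines are poor, try Cellpose, fine-tuned on 10 to 20 corrected frames rich in large buds.

Correct drift before tracking, and stop analysing fields once they crowd. Keep mother and bud as separate, linked masks, estimate each volume by rotation about its long axis, then add them.

Segment mCherry separately and call division at the first frame where two masses separate and stay apart. This also checks the pairing. Record cells that never divide as censored rather than dropping them.

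Validate against your hand-corrected field, then review only tracks with sudden jumps in volume or position.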